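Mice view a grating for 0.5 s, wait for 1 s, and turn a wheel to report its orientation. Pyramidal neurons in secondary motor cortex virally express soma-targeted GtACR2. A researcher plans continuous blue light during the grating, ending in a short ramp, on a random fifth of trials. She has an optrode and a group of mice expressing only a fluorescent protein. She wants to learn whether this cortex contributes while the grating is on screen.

Question 1: Does she need to replace the steady light with a slow pulse train to protect the waiting period?

No. That precaution belongs to experiments that silence cortex by exciting GABAergic neurons through ChrimsonR. There, driving the inhibitory network quickly can leave suppression that outlasts the light, so one looks for the lowest effective pulse rate. Her opsin is a light-gated anion channel located in the pyramidal cells themselves. It inhibits them directly, without driving interneurons, so pulse rates chosen for interneuron excitation do not apply. Continuous illumination is the standard choice, and she should keep it.

Question 2: How should she carry out the experiment?

She should first measure power at the patch cable tip. In awake mice, she should then make the routine optrode check, recording baseline, 0.5 s of light and recovery at several powers. She should choose the lowest power that suppresses firing well, which limits heating and spread, and confirm that activity returns promptly. The ramp helps reduce rebound and should finish by the end of the grating.

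During behavior, she should interleave light trials at random as planned, and present a masking light on every trial so that the laser provides no visual cue. The fluorescent-protein mice should receive exactly the same schedule.

Question 3: How should she analyze and interpret the choices?

For each mouse, she should subtract accuracy on light trials from accuracy on unlit trials. She should compare those differences between opsin and control groups, treating the mouse as the unit of replication. She should also examine omissions and wheel movements for signs of a general motor problem. If accuracy falls only in the opsin group and the routine checks are satisfactory, she can draw the usual conclusion that activity in this area during the grating contributes to performance.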